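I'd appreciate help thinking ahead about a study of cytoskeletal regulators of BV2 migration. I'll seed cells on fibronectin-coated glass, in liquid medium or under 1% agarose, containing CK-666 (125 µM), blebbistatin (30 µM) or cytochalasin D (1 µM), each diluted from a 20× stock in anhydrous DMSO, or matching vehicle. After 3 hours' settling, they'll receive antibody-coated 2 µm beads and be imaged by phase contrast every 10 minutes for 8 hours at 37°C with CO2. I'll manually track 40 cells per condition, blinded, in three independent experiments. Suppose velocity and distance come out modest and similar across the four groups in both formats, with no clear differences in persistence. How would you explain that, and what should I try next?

Let's start with what each dish contains. A 20× stock in neat DMSO gives us 5% DMSO, roughly 0.7 M, in all three drug groups and the matching vehicle. The cells sit in that for 11 hours, whereas we would usually aim for about 0.1 to 0.5%.

Does matching the vehicle cancel its effect? Only if the control cells still migrate well enough for inhibition to show. At 5%, DMSO disturbs membranes and actin organization and can cause rounding and loss of viability over hours. If it pushes movement near the floor, the inhibitors have little left to remove, in liquid or under agarose. Persistence then mostly reflects wobble and tracking error.

We might instead suppose that BV2 cells switch migration modes, or slow down while engulfing beads. Mode switching could blunt CK-666 or blebbistatin, but 1 µM cytochalasin D should clearly slow healthy, motile cells. Its failure points to a control that is barely moving. Beads could contribute, but the solvent is the much stronger suspect.

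So we would read the flat result as probable DMSO suppression of all four groups, leaving the roles of Arp2/3 and myosin II untested. Next we should compare untreated cells with 0.1%, 0.25% and 5% DMSO, with and without beads, checking speed, shape and viability. Then we repeat with 400× stocks (50 mM CK-666, 12 mM blebbistatin and 0.4 mM cytochalasin D), giving 0.25% DMSO throughout, including the agarose, once we know that this vehicle behaves like untreated medium.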